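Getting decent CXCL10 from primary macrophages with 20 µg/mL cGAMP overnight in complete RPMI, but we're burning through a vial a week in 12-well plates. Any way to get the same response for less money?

The easiest saving is smaller wells. Keep 20 µg/mL and the same cells per square centimeter, but move to 96-well plates with 100 µL, typically 30,000 to 50,000 macrophages. That takes 2 µg per well instead of 20 µg for a 1 mL well, and leaves enough supernatant for a CXCL10 ELISA, which usually needs dilution anyway. For RNA, use 48-well plates with 200 to 250 µL. Fill the outer wells with PBS to limit evaporation.

Next, try stimulating in serum-free medium for three hours before adding serum back, since ENPP1 in ordinary serum degrades cGAMP. Alternatively, wash and stimulate overnight in RPMI with 10% charcoal-stripped FBS, which can lack that activity. Check each lot for cGAMP survival in cell-free wells. Macrophages can supply their own ENPP1 and may respond differently in stripped serum, so compare 2.5, 5, 10 and 20 µg/mL in either medium against your current conditions in two or three donors.

If the uptake route doesn't matter, lipid transfection often works at 1 to 4 µg/mL. Include a reagent-only control and check viability, since macrophages can react to the lipid. If you only need STING activation, diABZI at roughly 0.1 to 1 µM is usually much cheaper per well, though you'll need to titrate it to match your present response. Both bypass cGAMP import, so stay with free cGAMP if you're studying transport or extracellular breakdown.

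Finally, get quotes for 5 to 10 mg, which often costs much less per milligram than small vials. Check that it's the 2'3' isomer, compare it once with your current stock, and freeze single-use aliquots.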